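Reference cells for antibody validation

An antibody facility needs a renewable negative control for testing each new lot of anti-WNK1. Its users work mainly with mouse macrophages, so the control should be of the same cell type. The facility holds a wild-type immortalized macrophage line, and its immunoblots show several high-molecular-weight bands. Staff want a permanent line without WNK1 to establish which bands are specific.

Most workers would first edit and clone the line already in stock. This is likely to return only wild-type cells and heterozygotes, probably because WNK1 loss promotes NLRP3-driven pyroptosis. Antibody testing needs no inflammasome, so begin with macrophages lacking NLRP3, ASC or caspase-1. Target Wnk1 exon 1 with Cas9, isolate 30–40 clones, and confirm nulls by sequencing and an established antibody. Use the same parent as the positive control. Expect about one null per five clones, but check this thinly supported estimate against the first screen.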